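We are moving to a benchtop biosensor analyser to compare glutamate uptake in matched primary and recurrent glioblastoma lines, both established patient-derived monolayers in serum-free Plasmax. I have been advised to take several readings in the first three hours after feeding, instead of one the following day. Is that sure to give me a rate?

Yes, provided you catch the initial straight decline well above the analyser's detection limit. The support is hands-on use, with no direct trial against endpoints. Some such monolayers drain their roughly 100 µM glutamate by about hour three and probably stay near zero until refed, so tomorrow's reading reflects supply on any instrument.

Experience differs between labs, so first read yours at 0, 1, 3 and 24 hours against cell-free controls. If it drains quickly, fit closely spaced early readings, subtract control loss, multiply by volume and normalise to protein.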